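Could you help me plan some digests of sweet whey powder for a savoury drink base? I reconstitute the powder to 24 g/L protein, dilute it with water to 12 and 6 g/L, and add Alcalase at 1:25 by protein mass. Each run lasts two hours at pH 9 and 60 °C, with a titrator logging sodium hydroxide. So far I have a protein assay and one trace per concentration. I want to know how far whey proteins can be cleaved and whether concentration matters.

The usual approach is to plot degree of hydrolysis (DH) against concentration and take the weakest solution as the uninhibited reference. However, water dilutes the whey salts along with the protein, and every run keeps the same amount of salt per unit of enzyme. All three could be suppressed. In citrated bovine plasma, dialysable material can cost about a third of the measured DH even at low loading. That figure may not carry over to whey, so start with a paired comparison.

1. Make one stock and keep part of it cold and untreated.
2. Dialyse the rest cold against distilled water. A cutoff near 14 kDa suits plasma, but choose about 3.5 kDa to retain the smaller whey proteins.
3. Replace the water until its conductivity stays near that of fresh water, about 1 µS/cm.
4. Assay protein again, since dialysis changes its concentration. Base dilutions and enzyme doses on the new value.
5. Digest both preparations at 6 and 24 g/L, adding 12 g/L if you can.
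6. Calculate DH (%) = 100 × V × N / (m × α × h). V is base volume in mL, N is its normality and m is protein in grams. Use α = 0.992 for your conditions and h = 8.8 meq/g for whey.
7. Check any gap with a free amino group assay to help exclude titration artefacts.

Look at both height and slope. If dialysis raises DH at 6 g/L, your weakest solution was understating what the proteins can reach. If it removes a slope, do not attribute that slope to protein concentration. If nothing changes, you can omit dialysis from later work.

Naming a responsible solute would require adding it back to dialysed whey. If the drink will be made from untreated powder, use the untreated figures for production planning.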